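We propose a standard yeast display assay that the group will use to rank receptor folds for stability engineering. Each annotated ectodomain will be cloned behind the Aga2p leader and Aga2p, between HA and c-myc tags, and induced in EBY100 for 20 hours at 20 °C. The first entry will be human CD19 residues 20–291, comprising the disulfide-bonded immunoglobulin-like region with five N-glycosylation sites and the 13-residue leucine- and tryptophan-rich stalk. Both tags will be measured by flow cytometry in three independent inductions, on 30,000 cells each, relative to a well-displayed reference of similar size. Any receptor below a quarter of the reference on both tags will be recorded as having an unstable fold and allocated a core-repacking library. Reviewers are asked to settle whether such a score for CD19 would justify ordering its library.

Your counting is more than adequate, since 30,000 cells in each of three inductions should readily resolve a fourfold deficit. Losing both tags also argues against simple clipping of the C-terminal one, and a reference of similar size largely removes length as an explanation. So I would believe that CD19 displays poorly. What matters for the library is whether the core is responsible.

Both tags report how much fusion survives secretion and reaches the wall. Anything that diverts three molecules in four gives your failing score, which in a simple competition means that retention need only run three times faster than export. Could something outside the core manage that? The stalk is just 13 of 272 residues, under 5%, but that fraction understates its possible influence. An ER chaperone such as BiP needs only about seven suitably hydrophobic residues, and a stretch rich in leucine and tryptophan, removed from its usual position beside the membrane, could also promote aggregation or stick to membranes. Either could hold back a well-folded domain and lower both tags together. Induction at 20 °C helps folding but would not cover an exposed tail.

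Mispaired disulfides or yeast processing of the five glycosylation sites could also reduce export, and your reference controls for neither. CD19 may really have a marginal fold, but this score would look the same in all these cases, and repacking directly addresses only one. The stalk is the easiest to separate, at the cost of one clone against a library and rounds of sorting.

I am confident that the score alone would not justify the order, though I cannot say that the stalk is the cause. Record it as poor display and hold the library while you compare residues 20 to 278 with the full construct. Rescue would implicate the stalk, while continued failure would leave instability plausible but unproven.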